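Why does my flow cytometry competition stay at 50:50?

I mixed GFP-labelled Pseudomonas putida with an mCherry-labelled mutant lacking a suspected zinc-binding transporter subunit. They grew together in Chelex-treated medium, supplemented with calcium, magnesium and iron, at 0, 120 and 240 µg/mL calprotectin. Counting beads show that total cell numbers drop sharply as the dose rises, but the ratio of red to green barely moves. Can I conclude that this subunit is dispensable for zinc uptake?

Not yet. A ratio only shifts when one competitor handles the limiting resource better. Calprotectin also locks up manganese, and your green cells have no advantage in getting that. Falling totals with a steady ratio would fit two populations that are both short of manganese.

Repeat the whole titration in 25 µM MnCl₂, without adding any zinc. Each 24 µg/mL of protein can hold about 1 µM manganese, so your highest dose removes at most about 10 µM. The cells will then be competing for residual zinc.

For each culture, calculate the final red/green ratio divided by the starting ratio. Divide that by the corresponding value without calprotectin in the same medium. Include unsupplemented, zinc-only (25 µM) and double-supplemented cultures. Support for your hypothesis would be a value below one with manganese alone that returns toward one when zinc is also present. Then complement the deletion.

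This hasn't worked uniformly across labs, so check on a small scale that manganese is harmless to each strain and improves wildtype counts under calprotectin.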